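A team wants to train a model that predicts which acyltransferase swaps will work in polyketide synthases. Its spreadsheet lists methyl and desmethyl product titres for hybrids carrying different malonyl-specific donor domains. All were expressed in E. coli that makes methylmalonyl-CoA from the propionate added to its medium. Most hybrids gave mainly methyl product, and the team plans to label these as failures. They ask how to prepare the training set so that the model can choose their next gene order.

**1. Can the proposed failure labels be used?**

No, those entries are undetermined. Approximately, desmethyl/methyl = S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the module's selectivity. Propionate enlarges the methylmalonyl-CoA pool while native malonyl-CoA stays scarce, so a sound hybrid can make mostly methyl product. The model would learn to reject useful domains.

**2. How should the team obtain better labels?**

They should retest in a host expressing MatC and MatB, which import and activate malonate. At an OD600 of 0.6 in rich defined medium, they cool to 18 °C and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate. Titres after six days provide the labels. Controls lacking matBC, malonate or both should show that any gain in desmethyl titre needs both. An unmoved ratio counts against a hybrid only once malonyl-CoA is confirmed to have risen.

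**3. Could one correction factor rescue the old spreadsheet?**

That would be unsafe. Ratios can shift over a hundredfold, but little is known about how this varies among domains, so each needs measuring.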